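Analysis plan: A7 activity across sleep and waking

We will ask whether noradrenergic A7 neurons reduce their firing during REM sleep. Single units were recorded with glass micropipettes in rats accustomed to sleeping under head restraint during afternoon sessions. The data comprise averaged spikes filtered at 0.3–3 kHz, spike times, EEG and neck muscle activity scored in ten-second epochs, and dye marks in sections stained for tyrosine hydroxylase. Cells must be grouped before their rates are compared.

Classification will rest on relative trough timing. Total duration would admit ordinary spikes that are uniformly slow, while a notch requirement could exclude most of our target cells.

1. An analyst blind to state-related firing will orient each spike peak upward and apply a fixed definition of onset.
2. D2 will run from onset to the baseline crossing after the peak, and D3 from onset to the following trough.
3. We will plot D3 against D2, checking that ordinary spikes follow a line with D3/D2 near 1.5.
4. Cells with D3/D2 above about 1.7 will be candidates, regardless of notching. Because this threshold has not been independently validated, we will shift it to the gap in our ratio histogram. Without a gap, we will impose no split.
5. Candidates marked among tyrosine hydroxylase-positive neurons will be termed putative noradrenergic. All remaining cells will form the comparison group.

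We will recalculate ratios across states and firing rates, then rerun the rate comparison with borderline cells switched between groups. REM silence is our outcome and will play no part in selection.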